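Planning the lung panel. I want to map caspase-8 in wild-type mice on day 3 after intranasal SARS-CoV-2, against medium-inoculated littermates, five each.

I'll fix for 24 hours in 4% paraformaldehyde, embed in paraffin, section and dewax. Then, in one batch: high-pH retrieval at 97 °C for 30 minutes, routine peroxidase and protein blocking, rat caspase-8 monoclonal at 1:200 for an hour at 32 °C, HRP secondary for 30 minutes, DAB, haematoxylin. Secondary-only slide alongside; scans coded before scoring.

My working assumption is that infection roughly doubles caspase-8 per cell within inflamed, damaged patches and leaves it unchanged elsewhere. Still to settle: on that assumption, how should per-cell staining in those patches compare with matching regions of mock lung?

We're using a method that works best in compact tissue with little endogenous peroxidase and nothing for the secondary to bind except the primary. Damaged mouse lung contains leaked plasma IgG, which an anti-rat secondary can recognise, plus peroxidase-rich granulocytes and red cells. Either could darken exactly our patches. However, processing, heating and blocking should remove most peroxidase activity, and a mouse-adsorbed secondary leaves little cross-reaction. Background strong enough to mimic a doubling would show on our secondary-only slide, provided we cut it from infected, lesioned lung.

We also rely on distinguishing individual cells. Mock alveoli are mostly air and thin cytoplasm, whereas inflamed patches are crowded, so brown per field could double through cellularity alone. Scoring per cell largely removes that problem, as long as we compare like cell types in matching airway or alveolar regions.

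Finally, DAB is nonlinear, but erasing a twofold difference would require mock cells to be near saturation, or both groups to be barely detectable. Nothing here suggests either.

So we should expect visibly stronger per-cell staining in the damaged patches than in matching mock regions, with spared areas resembling mock. We can report a local increase, though its measured size needn't be twofold.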